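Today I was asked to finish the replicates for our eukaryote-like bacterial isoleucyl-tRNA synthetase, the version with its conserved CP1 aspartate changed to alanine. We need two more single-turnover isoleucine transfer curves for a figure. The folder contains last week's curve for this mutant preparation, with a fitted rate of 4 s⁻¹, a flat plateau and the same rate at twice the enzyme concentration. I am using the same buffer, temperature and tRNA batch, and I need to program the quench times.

Where does my planning rate come from? If it were borrowed from the wild type, I would allow for severalfold slower transfer, since this editing-site change can also affect synthesis. But 4 s⁻¹ was measured directly on the mutant, so it already includes any such effect. I can use it as it stands.

The half-life is 0.693/4, about 170 ms. I'll quench at 45, 85, 170, 350 and 700 ms, add a blank and a 3 s endpoint, and fit each replicate to a single exponential as usual.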